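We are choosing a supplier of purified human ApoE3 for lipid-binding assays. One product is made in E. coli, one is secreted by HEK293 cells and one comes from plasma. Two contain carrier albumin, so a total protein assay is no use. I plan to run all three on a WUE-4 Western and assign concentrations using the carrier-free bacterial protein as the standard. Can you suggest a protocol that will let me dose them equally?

Build the protocol around a neuraminidase digest. Your bacterial standard has no sialic acid, whereas the mammalian products carry it to differing degrees. Sialylated ApoE yields a weaker WUE-4 band, and denaturation does not cure this. A direct comparison could understate those stocks, leading you to add too much and mistake the excess for better lipid binding.

1. Dilute a little of each stock into SDS-free buffer suited to a broad-specificity neuraminidase. Leave the material intended for binding assays untreated.
2. Divide each dilution evenly, including the standard. Supply enzyme to one portion and plain buffer to its twin, then warm both to 37°C for 60 minutes.
3. Alongside, set up a reaction with extra enzyme for each mammalian product, and a blank containing enzyme without ApoE.
4. Add loading buffer and run the twins together, beside serial dilutions of the standard. Reload less of anything that brightens beyond the linear range.
5. Inspect the membrane. The blank should be empty, slower species should have joined the faster band, and extra enzyme should make no difference. Otherwise, resolve the background or extend the digest.
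6. Integrate all ApoE bands per lane and divide each enzyme-treated value by its twin's. The bacterial protein should give about one. A value of two for another product would mean that direct blotting missed half its signal.
7. Assign concentrations by reading the digested products against the digested standard, then multiply by the dilution factors. Use these figures for dosing.

Repeat this for each new lot, since sialylation varies and no universal multiplier exists. The evidence for the effect is narrow and comes from liver cell cultures, so your paired lanes are the test of whether it matters for purified protein. Another antibody might be unaffected, but would need the same test. Before placing a large order, cross-check the concentrations by quantitative mass spectrometry using peptides that carry no glycans.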